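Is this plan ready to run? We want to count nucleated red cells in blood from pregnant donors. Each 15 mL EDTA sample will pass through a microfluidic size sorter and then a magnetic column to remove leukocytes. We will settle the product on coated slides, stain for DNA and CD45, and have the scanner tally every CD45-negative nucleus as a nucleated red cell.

Look at how your purification and your readout depend on the same negative test. Whatever slips through the first for want of a surface antigen will pass the second for the same reason, even if it has no cell surface left.

For you, that means a free nucleus could clear the sorter, miss the column and be tallied as a red cell. In similarly built tumor cell enrichments, bare nuclei can be the biggest background class, around three times as common as erythroblasts. Your size cutoff and donors differ, so an overcount is a suspicion, but one to test before starting.

Run a pilot with glycophorin A, CD45/CD16, CD41 and fluorescent concanavalin A, a combination that can classify over 90% of background in the tumor application. Titrate the lectin to separate isolated nuclei from intact cells, and apply it before any fixation, checking that the separation holds afterwards. Score lectin-positive, lineage-negative objects as bare nuclei, which should show no cytoplasm in brightfield. Have the scanner accept a nucleated red cell only when it carries glycophorin A and is below threshold for the other three stains.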